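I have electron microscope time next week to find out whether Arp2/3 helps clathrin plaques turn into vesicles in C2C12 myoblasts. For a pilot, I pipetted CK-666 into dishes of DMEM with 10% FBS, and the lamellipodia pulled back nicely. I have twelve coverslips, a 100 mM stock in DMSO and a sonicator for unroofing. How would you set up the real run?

Do the treatment in 0.1% serum, with a vehicle group starved alongside it. At your pilot's serum level, and even at 2%, much of the branched actin outlasts the drug. Retracted lamellipodia do not show that it has gone from the plaques.

Put eight coverslips in DMEM with 0.1% FBS for roughly 18 hours. Next, move them to L-15 with 0.1% FBS for 4 hours at 37°C in air. Four get 200 µM CK-666, which is 4 µL of stock per 2 mL, and four get 0.2% DMSO. Leave the remaining four in 10% FBS. Unroof quickly in ice-cold buffer and fix at once.

Judge the drug against the starved DMSO cells. Serum withdrawal itself favors flat lattices, and it can also start myoblasts differentiating.

The serum effect is known only qualitatively, so begin your analysis by tallying the proportion of lattices touching branched actin in each group. Look for networks in controls and their absence from most treated lattices. Only then interpret plaque size and curvature.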